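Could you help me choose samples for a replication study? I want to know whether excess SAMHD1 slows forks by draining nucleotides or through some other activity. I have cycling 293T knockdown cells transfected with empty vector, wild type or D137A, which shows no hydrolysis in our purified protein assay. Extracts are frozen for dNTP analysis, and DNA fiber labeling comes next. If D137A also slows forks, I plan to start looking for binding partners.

Add the catalytic mutant D207N at matched expression before you label fibers. Your decision needs a protein that leaves dNTPs alone, and overexpressed D137A may not. Its defect lies in allosteric activation, so its catalytic site remains, and in cells it can pull pools partway toward wild-type levels. Slow forks with D137A could therefore still reflect nucleotide shortage.

Measure pools in all four groups across independent transfections. For each dNTP, calculate retained depletion as R = (empty vector − mutant) / (empty vector − wild type), with its uncertainty. Expect D207N near zero and D137A between zero and one. Findings differ among labs, so establish that order in your cells and confirm it with a second dNTP assay.

Then measure forks. If D207N leaves pools unchanged but still slows them, you have grounds to pursue a role beyond hydrolysis. If only wild type and D137A slow them, and both lower dNTPs, depletion remains a plausible explanation, and the search for partners would be premature.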